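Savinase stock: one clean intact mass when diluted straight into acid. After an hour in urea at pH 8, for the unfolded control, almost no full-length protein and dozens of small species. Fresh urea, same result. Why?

Savinase is almost certainly digesting itself. It is a subtilisin with broad specificity, highly active at pH 8 and fairly resistant to urea. Molecules that unfold become excellent substrates for those still folded, so an hour leaves mostly fragments. Straight dilution into acid stops catalysis before that can happen, which is why the stock looks clean. Fresh urea only addresses carbamylation, which would give additions of 43 Da rather than small pieces.

I would inactivate it first and unfold it second, since even 6 M guanidinium chloride may not stop it quickly enough at pH 8. Dilute the stock into cold acid as you already do, aiming for pH 2 to 2.5, then add acidified guanidinium chloride to about 6 M. Check the final pH, since the stock buffer can pull it up. If this is a fully deuterated HDX control, use deuterated reagents and keep it acidic throughout. Exchange is slow there, so start with overnight at room temperature and confirm that 24 and 48 hours give the same uptake. Avoid prolonged heating in acid, which cleaves next to aspartate, and match the final D2O fraction to your samples.

If the control must be at pH 8, treat the folded enzyme with 1 to 2 mM PMSF for about 30 minutes, then add a second dose with the denaturant. Use a fresh stock in dry isopropanol, because PMSF hydrolyzes quickly at that pH, and expect an extra 154 Da. That adduct can hide the catalytic serine peptide, so for HDX take its value from a parallel control without inhibitor, made in acid so that it survives. Check residual activity with a chromogenic subtilisin substrate, since even a trace can destroy unfolded protein. EDTA helps unfolding after inhibition by removing stabilizing calcium, but on its own it encourages autolysis. There are no disulfides, so you need no reductant.

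To confirm, compare untreated and inhibited enzyme after 0, 5 and 60 minutes in urea, quenching into acid for intact mass. Survival with PMSF settles it. Acid precipitate any gel samples first, because Savinase also digests itself in SDS buffer. If fragments persist, use an inactive catalytic serine mutant or, for HDX, deuterate a collected peptic digest.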